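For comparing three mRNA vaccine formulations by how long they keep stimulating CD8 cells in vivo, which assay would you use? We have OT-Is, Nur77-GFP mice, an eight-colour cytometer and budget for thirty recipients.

I'd transfer fresh, CellTrace Violet-labelled naive OT-Is at different times after vaccination and measure their division three days later. Each new cohort reports whether antigen is still being presented, whereas cells transferred at the outset keep dividing after it has gone. All three formulations need to encode the same SIINFEKL-containing antigen.

Use three formulations, three transfer times and three mice per group, leaving one unvaccinated control for each time. Days 3, 10 and 21 are a reasonable spread. Give the same mRNA dose, typically 1 to 5 micrograms intramuscularly, and stagger the vaccinations so that everyone receives one donor preparation on the same day. Groups of three will only reveal large differences, so if you already know roughly when presentation fades, use two times with four mice each.

Label purified, congenically marked OT-Is with 5 micromolar dye and inject 500,000 to a million intravenously. At 72 hours, collect the draining nodes and spleen separately. CellTrace, viability, CD8, CD45.1, CD45.2, CD44 and CD69 leave one channel spare. Compare percent divided and absolute donor numbers, keeping the interval identical throughout. Early responses may all saturate, so expect the later transfers to separate the formulations.

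If you already have OT-Is crossed to Nur77-GFP, put GFP in that spare channel. Harvesting those cells at about 20 hours is the better option when you need a narrower time window, and GFP is less affected than CD69 by vaccine-induced interferon. I wouldn't set up the cross just for this, or use uncrossed reporters, whose antigen-specific cells are rare and change in sensitivity as they respond.

The vaccine's own CD8 response can compete with late-arriving OT-Is and kill presenting cells, so a negative result means that little antigen is accessible, even if some remains. Before starting, check that your labelled OT-Is divide to peptide in culture, and repeat that with leftover cells on transfer day so that you can trust a negative.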